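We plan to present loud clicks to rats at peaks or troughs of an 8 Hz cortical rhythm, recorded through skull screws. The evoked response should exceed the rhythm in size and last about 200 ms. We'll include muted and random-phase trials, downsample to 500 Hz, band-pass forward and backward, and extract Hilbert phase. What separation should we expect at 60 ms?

Notice that much of a dominant, shared waveform comes just after your measurement. Two-way filtering spreads such a waveform into earlier times, where it can outweigh whatever distinguished the conditions.

Your click response could thus make the groups look nearly aligned. In human alpha recordings, opposite conditions can appear about 40° apart by 60 ms, compared with 170° by causal estimation, probably for this reason. For rats, that is a suspicion, and I can't give you an angle.

Don't take correct onset phases as reassurance, or a later collapse as a faulty trigger. Compute endpoint-corrected Hilbert phases from raw windows ending at onset and at 60 ms, with a causal 6–10 Hz filter, and judge the trigger at onset. Then superimpose the average random-phase response on your muted trials and analyse them both ways. If leakage is sufficient, the two-way estimates should converge while the causal ones stay well apart.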